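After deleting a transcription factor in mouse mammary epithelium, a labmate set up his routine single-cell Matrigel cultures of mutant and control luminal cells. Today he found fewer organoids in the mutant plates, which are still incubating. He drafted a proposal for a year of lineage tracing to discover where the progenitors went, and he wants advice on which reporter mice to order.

Counting organoids is customary, but it misses small clones, including perhaps half of normal luminal ones. A mutation that merely limits expansion could look like progenitor loss.

Before ordering mice, he should dissociate each well of both genotypes, including every apparently vacant one, into its own colony assay, plating inconspicuous clones entirely. He should report the fraction of wells yielding epithelial colonies and, separately, colonies per positive clone corrected for dilution. A lower fraction would support pursuing progenitor loss. If only the yield falls, his proposal should address clone expansion.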